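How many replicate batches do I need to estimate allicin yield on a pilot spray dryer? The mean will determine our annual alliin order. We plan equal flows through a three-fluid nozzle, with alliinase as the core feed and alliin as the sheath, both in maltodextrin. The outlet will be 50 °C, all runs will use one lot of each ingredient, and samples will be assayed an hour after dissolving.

Top answer: Variation between enzyme lots is the usual worry, but a single lot keeps it out of these runs. What replication cannot average away is reaction between ingredients that dry together. Mobile little molecules probably penetrate to the part of the droplet that stays liquid longest, and a catalyst fed there gets a head start on them.

Your core feed invites this, so you could obtain a precise but needlessly low yield and order too much alliin. At laboratory scale, alliinase inside gives over 20% less allicin, with early conversion mattering more than enzyme injury. Your droplet sizes and drying times will differ, so treat that as grounds for a check.

Start with alliin as the core and alliinase as the sheath, and alternate it with your original layout for, say, three batches each. Compare them with separately dried powders blended at the same loadings. A deficit that fresh enzyme cannot repair indicates lost alliin. Then use the better layout's batch standard deviation to decide how many more runs your estimate needs.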